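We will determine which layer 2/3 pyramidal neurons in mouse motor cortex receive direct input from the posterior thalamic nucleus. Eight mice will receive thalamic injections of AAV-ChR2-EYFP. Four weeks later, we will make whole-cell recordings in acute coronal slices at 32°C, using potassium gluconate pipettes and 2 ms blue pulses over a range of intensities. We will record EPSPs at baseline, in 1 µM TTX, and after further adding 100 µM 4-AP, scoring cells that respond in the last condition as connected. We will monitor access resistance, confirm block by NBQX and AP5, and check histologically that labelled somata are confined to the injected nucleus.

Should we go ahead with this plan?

The main threat to a claim of direct input is excitation relayed through other cortical neurons, and the drug sequence deals with it. TTX at 1 µM is roughly a hundred times the concentration needed to half-block the relevant sodium channels, so relay cells should not fire. Adding 100 µM 4-AP then lets ChR2 depolarise its own terminals enough to release transmitter. Coronal slicing severs the thalamic axons, but their terminals remain responsive for hours, and four weeks is ample for expression over a path of several millimetres.

Viral spread is a more credible risk, since the posterior nucleus is only about a millimetre across and neighbouring motor thalamus also projects to this cortex. Retrograde labelling of cortical cells could likewise supply the wrong terminals. Both would leave fluorescent somata outside the nucleus, which the histology is there to catch. A direct photocurrent in a recorded cell would also give itself away by starting almost instantly and surviving NBQX and AP5.

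Missed connections are possible, but probably only among the weakest inputs. A brief 10 pA synaptic current into a cell of 100 to 150 pF produces a few tenths of a millivolt, which is detectable over repeated sweeps in a slice quietened by TTX. Layer 1 synapses lie within a few hundred micrometres of these somata, so dendritic attenuation should reduce their signals without usually erasing them, and there is little reason to switch to caesium. The 2 ms pulse is long enough to open ChR2, and the intensity series will show whether responses are near threshold. As in any slice experiment, a negative cell means that no input was detected from the labelled axons.

Go ahead as written. The controls already cover the plausible sources of false positives, and responses that persist in TTX and 4-AP and vanish under glutamate receptor block can be scored as direct with good confidence.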